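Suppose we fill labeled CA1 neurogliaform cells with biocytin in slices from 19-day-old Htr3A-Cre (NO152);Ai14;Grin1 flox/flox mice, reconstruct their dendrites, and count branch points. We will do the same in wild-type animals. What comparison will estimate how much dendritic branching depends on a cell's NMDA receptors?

Let receptor loss change branching by D on average in affected cells. If a fraction f escapes and branches normally, the pooled difference is (1 − f)D. Here about half keep NMDA/AMPA ratios above 1, so pooling gives roughly D/2. Recovering D requires classifying each cell. While filling, block inhibition and stimulate stratum lacunosum-moleculare at fixed strength. Divide peak NMDA current (+50 mV, 5 μM DNQX) by peak AMPA current (−70 mV, recorded first). Escapers might have partial loss, so estimate D by comparing cells below 1 separately with escapers, reporter-negative neurogliaform cells and wild-type cells.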